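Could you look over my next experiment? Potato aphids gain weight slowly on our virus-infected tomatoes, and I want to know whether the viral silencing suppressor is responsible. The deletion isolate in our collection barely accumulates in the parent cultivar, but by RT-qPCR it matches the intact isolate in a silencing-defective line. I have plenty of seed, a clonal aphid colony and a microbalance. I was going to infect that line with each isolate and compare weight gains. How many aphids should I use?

Use at least 24 per treatment, but expand the experiment. Aphids can be light because they avoid feeding or because their food harms them, and the silencing defect may swap one cause for the other. Equal gains could conceal a large suppressor effect.

1. Give both tomato lines mock, intact and deletion inoculations, and confirm titers. The parent cultivar with intact virus is the case you need to explain.
2. Weigh day-old nymphs, then reweigh after five days. Calculate relative growth rate as (ln final weight − ln initial weight)/days.
3. Move every group onto healthy parent plants for another growth interval. Aphids have recovered if their rate matches that of transferred mock aphids from the same line, even if they remain smaller.
4. Run 12-hour electrical penetration graphs on about 15 separate adults per treatment. Compare phloem ingestion time with the matching mock, overall and in each half, since differences may appear late.
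5. Measure any suspected deterrent, and see whether resistance vanishes in tomatoes unable to make it.

Wherever growth falls, read reduced ingestion plus recovery as deterrence, and normal or greater ingestion without recovery as toxicity. Leave other combinations open, including recovery in aphids that fed well.

The deciding question is which treatment acts as the intact isolate does in the parent. If the deletion isolate does so at restored titer, the suppressor is unnecessary as a trigger, though it may help the virus accumulate. If intact virus acts differently only in the defective line, you have exposed a latent suppressor activity that does not explain ordinary infection.

Confirm with plants expressing viral proteins alone and in pairs, since one can cancel another. Include any overlapping protein that the deletion shortens. This logic rests on one Arabidopsis ecotype and one aphid clone, with no toxin identified, so let your own assays establish what tomato does.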